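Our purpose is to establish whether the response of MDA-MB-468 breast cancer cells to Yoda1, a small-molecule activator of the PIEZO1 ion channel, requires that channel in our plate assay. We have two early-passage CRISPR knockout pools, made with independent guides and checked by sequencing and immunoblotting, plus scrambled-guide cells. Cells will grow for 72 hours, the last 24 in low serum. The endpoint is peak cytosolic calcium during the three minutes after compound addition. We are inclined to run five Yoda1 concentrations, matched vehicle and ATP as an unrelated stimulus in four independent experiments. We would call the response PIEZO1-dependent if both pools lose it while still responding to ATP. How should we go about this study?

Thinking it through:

Knockout pools usually retain some unedited cells or in-frame alleles, and a plate reader averages across the well, so a small Yoda1 response could persist. If a tenth of the cells kept the channel, I would expect very roughly a tenth of the signal, which is still an obvious loss. These pools are early passage and checked by sequencing and immunoblotting, so substantial escape is unlikely. Two independent guides also make a shared off-target explanation improbable.

PIEZO1 is mechanosensitive, so dispensing liquid could itself open it. However, matched vehicle wells receive the same disturbance and solvent, and the response above vehicle isolates the compound's contribution. Yoda1 is poorly soluble at tens of micromolar, which might flatten the top of the curve, but five concentrations mean the conclusion need not rest on the highest, and an optical artifact would also appear in the knockouts.

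Could the knockouts look silent simply because they attach poorly, report calcium badly or tolerate low serum less well? Those failures would also blunt the ATP response. ATP acts largely through purinergic release of stored calcium, whereas PIEZO1 admits calcium across the plasma membrane, so it shows that the cells can produce a measurable signal without that channel. Low serum might shift PIEZO1 expression, but the scrambled cells get the same treatment and will show whether there is a response to lose.

That leaves timing and interpretation. Yoda1 raises calcium within seconds to a minute or two, so three minutes should capture the response while leaving little time for toxicity or transcriptional changes. Other channels might amplify the peak, but the claim is only that PIEZO1 is required, which holds even with downstream amplification. Four independent experiments should readily resolve a near-complete loss.

I am confident that this design answers the question. Run it as planned, and call the response PIEZO1-dependent if both pools lose it while still responding to ATP.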